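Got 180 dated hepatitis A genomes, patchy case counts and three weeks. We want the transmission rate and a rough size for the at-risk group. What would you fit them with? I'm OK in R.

I'd use PhyDyn in BEAST2 with a simple SEIR model, assuming these genomes come from one outbreak spreading person to person. It can estimate both the transmission rate and the initial susceptible population, and as a coalescent method it doesn't need you to know the fraction of cases sequenced.

Spend the first two days building an IQ-TREE tree and checking the temporal signal in TempEst. Keep to the main outbreak clade, because separate introductions inflate the apparent population. Hepatitis A accumulates few mutations over a short outbreak, so expect to need an informative clock prior from published whole-genome estimates.

Fix the latent period at about two weeks and the infectious period at two to three, since the genomes won't separate these from transmission. Put a lognormal prior on R0 centred near 2 and a broad one on the susceptible population. Time a short pilot, then run three chains, aiming for agreement and combined ESS values above 200. Use the case counts to check the timing of the peak, and save week three for varying the priors and writing up.

If the pilot points to more than four days per run, date the tree with treedater and fit the same model in R with phydynR. That's much faster, though it ignores tree uncertainty, so repeat it over about 20 bootstrap trees. If the genomes have too little variation, fit the counts in pomp, which can handle missing weeks and underreporting. A birth-death skyline is the simpler choice if you can settle for transmission alone.

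If you switch to BEAST2's birth-death SIR model, it can overestimate group size and underestimate the per-pair transmission rate severalfold with default priors. That may not hold for your setup, so test it on data simulated with known values. If it's off, cross-check those two numbers using approximate Bayesian computation with a tree-shape kernel, which matches simulated trees to yours.

The group size will be your shakiest number, because it's inferred from the epidemic slowing as susceptible people run out. If cases are still growing exponentially, you'll get little more than a lower bound, and an unmodelled vaccination campaign can make the group look too small. It also excludes people already immune, so adjust for that and compare it with local outreach or service counts.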